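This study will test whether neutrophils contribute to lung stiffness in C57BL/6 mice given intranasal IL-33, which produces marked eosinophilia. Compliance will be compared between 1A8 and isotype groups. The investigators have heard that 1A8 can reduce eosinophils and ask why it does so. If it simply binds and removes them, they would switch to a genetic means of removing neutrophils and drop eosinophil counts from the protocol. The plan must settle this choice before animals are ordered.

The cause is unresolved. In BALB/c mice challenged after RSV G protein and alum vaccination, about two thirds of lung eosinophils stain for Ly6G, and this subset is lost with 1A8. The antibody may remove them directly, or neutrophil loss may reduce their recruitment, and neither route has been isolated. Under the second, genetic neutrophil removal could lower eosinophils too. We will therefore retain 1A8 and count eosinophils to learn whether they fall in our model.

Both populations will be identified independently of Ly6G and confirmed on cytospins. Eosinophils will be CD11b-positive, Siglec-F-positive, CD11c-low events with high side scatter. Percent loss will be calculated from absolute numbers as 100 × (1 − treated count / isotype count).

If eosinophils are preserved, a compliance change will receive the usual interpretation. If they fall, we will add anti-CCR3 and rat IgG2b groups, requiring intact neutrophil numbers and eosinophil loss no smaller than with 1A8. A change with 1A8 alone will support a neutrophil contribution. If both antibodies shift compliance the same way, we will leave the cell unassigned and first try 1A8 against isotype in eosinophil-deficient mice.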